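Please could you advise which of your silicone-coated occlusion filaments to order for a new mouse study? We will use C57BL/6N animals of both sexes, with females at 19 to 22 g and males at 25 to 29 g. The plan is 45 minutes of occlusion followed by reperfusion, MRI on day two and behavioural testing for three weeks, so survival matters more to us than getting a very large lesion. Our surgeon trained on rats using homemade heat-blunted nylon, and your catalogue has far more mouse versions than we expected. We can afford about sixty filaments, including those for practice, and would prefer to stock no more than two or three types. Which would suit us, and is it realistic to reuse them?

I would order two types, with a coated tip diameter of about 0.20 mm for the females and 0.22 mm for the males, both with a short silicone coating of about 1.5 mm. Choose by coated diameter, since the 6-0 or 7-0 designation describes only the nylon core. A short coating is less likely to block the arteries supplying the hippocampus and thalamus, which helps survival.

Buy 25 of each and hold back the budget for the last ten until you have piloted three or four mice per sex. Look for a sustained Doppler fall of at least 70% and good reperfusion. If the heaviest males occlude poorly, add 0.23 mm, and if the filament binds in the smallest females, add 0.19 mm. A 3 to 4 mm coating is a last resort if occlusion remains unstable, because it risks larger lesions extending into the posterior territory.

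Limited reuse is realistic, and I would budget for about three uses each. Rinse off blood immediately, clean gently with enzymatic detergent, disinfect by a silicone-compatible method approved by your facility, and rinse in sterile saline. Avoid heat and long alcohol soaks. Inspect each under the microscope and discard any that are kinked or have torn or loose silicone. Log the uses, balance new and reused filaments across groups, and set aside about ten for practice.

Your surgeon should expect gentle resistance at only 9 to 10 mm from the carotid bifurcation, roughly half the distance in a rat. Mark that depth beforehand and stop at resistance or the Doppler drop, because pushing further risks perforation. Do not heat these tips.

In many C57BL/6 mice the posterior cerebral artery depends on carotid flow, so closing the common carotid can enlarge lesions even with a short coating. Keep it open, insert through the external carotid stump, and tie the pterygopalatine artery during occlusion to limit collateral flow. The benefit varies between labs and may differ in females or at 45 minutes, so check your pilot brains for hippocampal and thalamic damage.

Forty-five minutes is a sensible start, but try 30 if pilot losses are high. Survival also depends heavily on nursing during the first week, so provide warmth, analgesia, daily fluids and softened food on the cage floor, particularly after the MRI anaesthetic.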